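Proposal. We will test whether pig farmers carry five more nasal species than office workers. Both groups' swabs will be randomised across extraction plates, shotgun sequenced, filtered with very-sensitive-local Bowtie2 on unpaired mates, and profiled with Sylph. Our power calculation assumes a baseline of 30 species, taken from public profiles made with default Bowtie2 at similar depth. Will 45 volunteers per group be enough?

Review. Batch effects are the obvious concern, but randomising the plates keeps them from tracking occupation. My concern is that the planning figure and the eventual measurement pass through different clean-up rules. A tally of things detected depends heavily on its faintest members, so a modest change in what is thrown away can reset its whole scale.

Your baseline comes from lightly filtered reads, while your own rare species must survive a harsher screen. Thirty species could become about ten, and a five-species gap could shrink with them. You might then read an underpowered result as evidence that farming makes no difference. Whether the missing species are real bacteria or false calls supported by human reads is unresolved.

Filter stringency is a major determinant of nasal richness, and these settings can remove about two-thirds of Sylph's species while barely moving overall composition. Before fixing recruitment, sequence pilot swabs from both groups. Filter them against T2T-CHM13 once with default end-to-end alignment and once with your settings, keeping only intact pairs. Profile both versions identically, estimate the group difference and variance under each, and recruit the larger number that the two calculations require.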